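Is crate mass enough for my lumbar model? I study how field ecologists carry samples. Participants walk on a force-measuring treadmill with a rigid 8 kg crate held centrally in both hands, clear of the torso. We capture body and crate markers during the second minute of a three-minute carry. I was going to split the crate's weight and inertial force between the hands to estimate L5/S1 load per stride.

Yes. Apply F = −(m/2)(a − g) per hand, using crate mass, crate acceleration and the gravity vector. Trouble arises when a surface shares the weight during a lift's first and last quarters, where modelled peaks can run up to about 25% high and drift towards pickup or placement. Your crate is entirely hand-supported throughout that minute, so go ahead. Reports from different labs vary, so verify that the maximum vertical pelvis residual stays under 5% of peak net external force. Averages can miss short errors.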